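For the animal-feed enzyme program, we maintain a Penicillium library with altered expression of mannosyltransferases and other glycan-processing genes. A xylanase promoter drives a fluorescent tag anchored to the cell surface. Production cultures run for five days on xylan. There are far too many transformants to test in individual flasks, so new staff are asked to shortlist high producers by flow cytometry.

Sort protoplasts from mycelium that has been induced for several days. Convenient young germlings may conceal the best clones, since glycan processing is unlikely to hold back a lightly secreting cell.

1. Track supernatant xylanase and harvest during its steep rise. Try 72 hours first, although this figure is borrowed from limited Trichoderma experience.
2. Treat pool and parent with lysing enzymes (10 mg/mL) and cellulase (1 mg/mL) in stabilized buffer at 30 °C to free sortable cells. Removing the wall need not erase a surface tag's signal; verify this against an untagged strain.
3. Strain out solids to prevent clogs, and use 1 M sorbitol and low pressure to limit bursting.
4. Take events brighter than the parent, collecting a threefold excess because most will not regrow. If none stand out, extend induction.
5. Rebuild walls in individual wells of minimal medium, 2% glucose and 1 M sorbitol for about four days.
6. Test xylanase in flasks beside random clones and a marker-matched parent, since retained fluorescence may not reflect export.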